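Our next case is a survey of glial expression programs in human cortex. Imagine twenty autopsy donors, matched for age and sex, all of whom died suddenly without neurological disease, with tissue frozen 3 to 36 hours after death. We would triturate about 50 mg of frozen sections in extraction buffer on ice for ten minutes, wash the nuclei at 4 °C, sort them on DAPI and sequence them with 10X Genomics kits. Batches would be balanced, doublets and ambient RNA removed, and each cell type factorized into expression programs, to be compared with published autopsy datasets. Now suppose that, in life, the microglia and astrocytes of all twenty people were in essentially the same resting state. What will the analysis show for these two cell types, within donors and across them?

At first sight, we should find one dominant resting profile per cell type, with P2RY12 and CX3CR1 in microglia, SLC1A2 and AQP4 in astrocytes, and little difference among donors. Nuclei extracted from frozen tissue on ice have almost no opportunity to transcribe, so we avoid the activation caused by warm enzymatic digestion.

However, that protection begins only at freezing. We must also account for the preceding 3 to 36 hours. Glia do not stop working when the circulation does. They encounter hypoxia and signals from injured neighbours while the brain is still warm, and immediate early genes need only minutes to respond. Nuclear RNA is especially rich in recent transcripts, and uneven RNA decay adds further differences. Sudden death spares us prolonged terminal illness, but not this interval. Balancing batches and removing doublets and ambient RNA cannot erase changes already present inside the nuclei.

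We should therefore expect the factorization to return, alongside the resting programs, a stress program in each cell type, probably featuring FOS, JUN, DUSP1 and heat-shock genes such as HSPA1A. Within a donor, some nuclei will score highly and others hardly at all, resembling a reactive subpopulation. Across donors, its strength will vary. It may track the time to freezing, but need not do so neatly, since cooling and the circumstances of death differ and transcription eventually fails.

Finding the same program in published autopsy datasets would not establish that it existed in life, because they share this history. We would instead examine it against postmortem interval and RNA quality, and compare immediately frozen surgical cortex with pieces of the same specimen frozen after deliberate delays.

The uniform resting picture is thus unlikely to survive intact. Cell identities will remain clear, but we will probably see apparent activation, within and across donors, that arose during and after death.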